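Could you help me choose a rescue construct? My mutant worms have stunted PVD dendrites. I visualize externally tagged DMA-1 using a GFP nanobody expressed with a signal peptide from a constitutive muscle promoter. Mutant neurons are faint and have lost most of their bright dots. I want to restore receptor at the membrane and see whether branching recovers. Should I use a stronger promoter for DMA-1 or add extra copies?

The dots disappeared along with the brightness, and your nanobody is always present. Those dots may be endosomes holding previously exposed receptor, still glowing despite their acidity. Your mutant could have poor uptake and plenty of surface DMA-1, so postpone overexpression, which can itself mislocalize receptors.

Compare total punctate with total diffuse green in wild type, and check the dots against RAB-7. If internal signal dominates, test for an uptake defect alongside an AP-2 mutant. Build the rescue only if directly tagged endogenous DMA-1 shows a membrane shortage.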